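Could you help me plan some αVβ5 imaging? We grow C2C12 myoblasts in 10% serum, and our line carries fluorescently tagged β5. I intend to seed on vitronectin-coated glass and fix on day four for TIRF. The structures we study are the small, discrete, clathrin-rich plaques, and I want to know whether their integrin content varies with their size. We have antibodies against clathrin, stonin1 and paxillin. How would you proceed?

Your plan suits your question. Vitronectin becomes a problem when someone needs large, interconnected αVβ5 networks quickly, because those take about ten days on it and only one to three on fibrillar collagen I. Those networks also mostly lack clathrin, so it cannot define their edges. You are measuring small, clathrin-rich plaques, for which both vitronectin and a clathrin outline are appropriate.

1. Coat clean glass coverslips with vitronectin at 5 µg/mL, using the supplier's incubation conditions.

2. Seed the cells in your normal medium with 10% serum. Start sparsely enough that you can still distinguish individual cells at the end.

3. Fix on day four, when small non-canonical adhesions should be present. Check a spare coverslip first to confirm the timing in your line.

4. Stain for clathrin and stonin1, and use the tag to detect β5. Add paxillin in another channel or on a parallel coverslip so that you can recognize focal adhesions, which also contain this integrin.

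5. Acquire TIRF images with the same illumination angle, laser power and exposure throughout. Avoid saturated pixels, and use single-label samples to check for bleed-through.

6. Segment the clathrin signal using one consistent rule. Set a minimum size beforehand to exclude diffraction-limited spots, many of which are ordinary coated pits. Confirm that the retained objects carry stonin1 and are distinct from focal adhesions.

7. Record each plaque's area and its mean β5 intensity after subtracting local background. Use the mean because total intensity rises with area even when integrin density stays constant.

8. Plot mean intensity against area, summarize the relationship within each cell, and repeat with independent cultures. Plaques from one cell are not independent replicates.

This will show whether larger plaques hold integrin at a different density, using the coating and schedule you already chose.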